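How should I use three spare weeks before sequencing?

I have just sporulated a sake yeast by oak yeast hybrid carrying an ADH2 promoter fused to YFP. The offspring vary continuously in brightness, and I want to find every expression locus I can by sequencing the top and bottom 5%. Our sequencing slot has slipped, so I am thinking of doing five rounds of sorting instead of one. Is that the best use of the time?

Best answer: Spend it on two more meioses. Neighboring alleles with opposite effects usually stay together through one meiosis and cancel, so repeated sorting mostly boosts peaks you would already see. Mate your spores randomly in bulk, sporulate, and repeat, keeping the population large and unselected. Then sort the tails of haploids of one mating type, re-sorting only if days remain. You should get more loci and tighter peaks. Other labs report mixed outcomes, though, so check by mapping some of today's spores alongside and counting the peaks that replicate.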